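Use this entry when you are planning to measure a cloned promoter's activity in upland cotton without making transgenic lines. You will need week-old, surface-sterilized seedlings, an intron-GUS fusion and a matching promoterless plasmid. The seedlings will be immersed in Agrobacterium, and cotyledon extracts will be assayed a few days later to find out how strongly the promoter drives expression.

1. Start with EHA105. LBA4404 gives about fourfold more activity than EHA105 and tenfold more than GV3101 with the GhGPX1 promoter, although other promoters may gain less. It also induces the wound marker most, so the brightest strain is not automatically the best.
2. Soak seedlings for two hours in degassed half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone. Apply 0.7 kg/cm² vacuum for two minutes before adding bacteria, because vacuum with bacteria kills seedlings.
3. Suspend bacteria at OD600 0.8–1.0 in that solution with 0.01% Tween 20. This improves signal without extra marker induction, whereas Silwet L-77 increases both.
4. Shake for five hours at 25 °C and 120 rpm, then wash twice. Include spares, since around 40% will not transform.
5. Plate on half-strength MS with 50 µg/mL each of kanamycin and rifampicin. Leave out cefotaxime, as direct plating onto it abolishes staining.
6. Harvest on day five, since waiting two more days roughly doubles the marker. Subtract the same-strain promoterless activity.
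7. If signal is limiting and stress would not confound your question, try LBA4404.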